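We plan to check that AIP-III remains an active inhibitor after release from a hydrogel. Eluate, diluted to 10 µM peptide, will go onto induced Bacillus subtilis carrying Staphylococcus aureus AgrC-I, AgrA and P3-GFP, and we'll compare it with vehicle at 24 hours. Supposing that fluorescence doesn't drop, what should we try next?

Look first at how you define success: you expect a native effect from a receptor working in a borrowed cell. Neither the sign nor the strength of a response is guaranteed to survive that move. Here you could discard a good gel because its peptide appears to have stopped inhibiting.

Intact AIP-III actually activates this receiver when added alone, reaching roughly 70% of the AIP-I response. The cause hasn't been identified. Basal AgrA activity may also leave you only a twofold window.

Next, run fresh AIP-III beside the eluate, with peptide-free gel eluate, vehicle and saturating AIP-I as controls. Titrate both peptide samples, since matching curves would suggest that the released material is intact. Don't switch to B. subtilis carrying the whole operon, because AIP-III fails to inhibit that too. To establish inhibition, compare fresh and released peptide in a group-I S. aureus reporter, and reformulate only if the released material falls short there.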